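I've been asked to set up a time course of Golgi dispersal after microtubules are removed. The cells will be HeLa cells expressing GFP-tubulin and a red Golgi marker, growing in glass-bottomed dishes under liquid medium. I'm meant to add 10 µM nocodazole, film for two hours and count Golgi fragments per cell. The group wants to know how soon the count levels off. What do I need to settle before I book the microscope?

The dose gives me a moment's pause, because I know of a live preparation in which 10 µM would be far too little. In *Podospora anserina* hyphae on inverted agar blocks, microtubule bundles are still there at 175 µM, while 350 µM rapidly removes nearly all of them. That comparison is only visual, and labs get differing results, so it needs checking on one's own bench. With that fungus, I would try about 30, 100, 175 and 350 µM against a tubulin reporter and matched solvent controls, then score only cells that had lost their bundles. Poor uptake, stable bundles, weak binding or the agar itself might be responsible.

But mine are mammalian cells bathed directly in liquid. Nocodazole at 10 µM is well established for depolymerizing their microtubules and scattering the Golgi. Nothing about the fungal case calls for a higher dose here, so the routine procedure will do.

1. I'll make a 10 mM stock in DMSO and dilute it 1:1,000 into warm medium, giving 10 µM drug and 0.1% solvent.
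2. I'll prepare control medium with 0.1% DMSO, so that the drug is the only difference between dishes.
3. I'll let the dishes settle on the stage at 37 °C with 5% CO₂ and record baseline stacks of interphase cells. Mitotic cells fragment their Golgi anyway, so I'll leave them out.
4. I'll exchange the medium and take a stack every five minutes, keeping the light low. The GFP channel will show the network fading as I go.
5. I'll count fragments with the same segmentation settings throughout, and repeat the experiment on three separate days.

Then I can plot fragment number against time and see whether and when it reaches a plateau. I'm booking the microscope and using 10 µM as requested.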